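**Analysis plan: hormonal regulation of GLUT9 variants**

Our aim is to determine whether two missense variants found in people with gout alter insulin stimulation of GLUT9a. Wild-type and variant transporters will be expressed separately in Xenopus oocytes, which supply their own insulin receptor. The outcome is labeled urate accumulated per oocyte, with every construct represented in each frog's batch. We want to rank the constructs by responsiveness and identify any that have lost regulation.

**Primary condition.** Insulin exposure and uptake will both take place without external K⁺. The 2 mM in standard ND96 can suppress a severalfold response, which could make a regulated variant look unregulated or invert the ranking.

**Measurements**

1. After expression in ND96, oocytes will be rinsed into 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES at pH 7.4.
2. Insulin will range from 50 nM to 1 μM. We will begin with 30 minutes of pretreatment and 60 minutes of uptake at 25°C, shortening uptake if the stimulated time course is not linear.
3. A parallel arm will remain in ND96. Each buffer will have separate untreated and water-injected groups.

**Calculations.** Matching background will be subtracted to obtain basal uptake B and stimulated uptake S within each batch. We will present B, S/B and S − B by construct and buffer. Potassium withdrawal can alter baselines unequally, so a variant with a higher baseline may show a smaller ratio despite gaining just as much transport. A lower ratio alone will not count as impaired regulation.

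**Validation.** A negative result will be accepted only if insulin increases phospho-Akt or phospho-ERK in that batch. OAT10 will serve as a responder and URAT1 as a nonresponder, both preloaded with counter-anions. PI3K inhibition with 50 μM LY294002 should remove nearly all stimulation. Because it also lowers basal uptake, its comparator will be an inhibitor-only group.

**Interpretation.** This unphysiological medium reveals capacity to respond and cannot establish magnitudes or rankings in patients. Evidence that it works by enhancing signaling is indirect, and voltage or direct potassium effects remain possible. We will compare phospho-Akt and membrane potential between buffers to help distinguish them. Conclusions will cover urate influx only, since efflux and other substrates may behave differently.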